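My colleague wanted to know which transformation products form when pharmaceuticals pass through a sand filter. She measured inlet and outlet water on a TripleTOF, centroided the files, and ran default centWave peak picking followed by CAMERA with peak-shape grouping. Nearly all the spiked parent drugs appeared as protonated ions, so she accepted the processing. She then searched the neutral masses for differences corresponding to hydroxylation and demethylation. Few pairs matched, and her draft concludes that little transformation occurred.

**Review:** The conclusion is premature, because her search covered only compounds for which CAMERA grouped two or more related ions. Seeing protonated drugs does not test that. The default prefilter rejects traces lacking three scans of intensity 100 or higher, which on centroided TripleTOF data can include most adducts and fragments. A product could thus be detected yet have no neutral mass.

She should first identify the spiked drugs' co-eluting companions in the raw data, covering weak and early peaks too. She should then repick with `prefilter = c(0, 0)`, `noise = 0` and `snthresh = 6`, raising thresholds only while those ions persist. Changing `snthresh` alone cannot bring back rejected traces.

Strict shape matching may also have separated real partners, so she should compare `groupFWHM` alone with added `groupCorr`, easing the cutoff where needed. Evidence for this remedy does not extend to water samples, so she should count correct drug masses under both prefilter settings. She can then repeat the search, including unannotated features as tentative [M+H]+ ions and checking matches by overlaying chromatograms.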